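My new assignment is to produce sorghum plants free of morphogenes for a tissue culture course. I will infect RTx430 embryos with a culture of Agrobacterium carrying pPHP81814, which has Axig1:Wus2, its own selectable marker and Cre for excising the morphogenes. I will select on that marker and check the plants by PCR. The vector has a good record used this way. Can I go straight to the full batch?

Ordinarily I would trust a vector's record, and the flaw in that is that success alone doesn't guarantee success as helper to a second culture carrying the trait. Limited evidence shows such a failure for this very vector in RTx430. But I have only one culture. The cells I select receive the morphogenes themselves, and Cre removes them later, so nothing depends on helping neighbouring cells. The record applies to my job. I'll infect the full batch, select as usual and confirm excision by PCR, without comparing helpers.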